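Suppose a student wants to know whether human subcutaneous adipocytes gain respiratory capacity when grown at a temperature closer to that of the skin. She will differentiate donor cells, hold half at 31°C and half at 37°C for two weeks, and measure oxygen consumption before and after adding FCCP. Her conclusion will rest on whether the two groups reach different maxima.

**1. Most people would first run everything at 37°C. Why might that fall short?**

Equal maxima would not prove equal capacity. In adipocytes derived from mouse mesenchymal stem cells, adaptation to 31°C produces a higher maximum that is visible in a 31°C assay and hidden at 37°C. Whether human cells behave likewise is an open question, so she needs to check.

**2. How should she check?**

She should assay both culture groups side by side at 31°C and again, on sister plates, at 37°C. She should titrate FCCP for all four combinations and calculate each maximum as the peak FCCP rate minus the rate after rotenone and antimycin. Groups are compared only within an assay temperature. Sudden cooling lowers the controls' respiration, which could enlarge a gap at 31°C.

**3. How should the outcome set her protocol?**

If the two temperatures agree, one is enough for her cells. If titration uncovers a gap at 37°C, she should change the FCCP dose. If the gap appears only at 31°C, she should keep both runs and state the assay temperature beside every maximum.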